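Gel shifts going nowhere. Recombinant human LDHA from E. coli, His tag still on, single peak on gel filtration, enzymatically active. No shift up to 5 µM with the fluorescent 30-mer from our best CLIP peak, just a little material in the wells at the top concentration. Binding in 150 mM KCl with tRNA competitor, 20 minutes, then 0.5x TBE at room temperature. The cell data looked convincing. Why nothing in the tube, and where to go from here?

My best bet is that the interaction is weak and falls apart in the gel. UV captures fleeting contacts, so an abundant enzyme can give convincing CLIP with poor affinity. Your tRNA may also be soaking up the protein. LDHA is basic and migrates poorly in TBE, so the material in the wells could be either complex or aggregate.

I would move to fluorescence anisotropy with your existing probe. Use 10 nM RNA in 20 mM HEPES pH 7.5, 50 mM KCl, 1 mM MgCl2, 1 mM DTT and 0.01% Tween 20, without tRNA, and titrate LDHA to about 30 µM. Include a scrambled probe and a known RNA binder, and check the incubated RNA on a denaturing gel for degradation. Then work through these possibilities.

1. The conditions are too stringent. If you see binding, restore salt and tRNA separately. If it survives both, the gel was the problem, and a cold native agarose gel with central wells will catch complexes moving either way.

2. The 30-mer lacks the full site. CLIP marks a contact but can miss the structure around it, so try 100 to 200 nucleotides spanning the peak, heated and refolded. Include an AU-rich RNA, since LDH can bind those.

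3. Cofactor or tag is interfering. RNA is thought to use the NAD-binding fold, so keep NAD and NADH out. An A260/A280 well above 0.6 suggests bound nucleotide or bacterial RNA, calling for nuclease treatment and high-salt repurification. Cleave the tag if you can.

4. Binding needs a partner or modification that E. coli does not supply. Compare your protein with LDHA immunopurified from human cells, crosslinking each to the probe at 254 nm before SDS-PAGE. A minor form might do the binding, so check whether the label on your high-RNase CLIP membrane matches the main LDHA band or a faint species on a long western exposure. Before pursuing such a form, especially a smaller one, use a lysate time course to exclude cleavage after lysis.

If everything stays negative, check that the peak stands above size-matched input and disappears on LDHA depletion. If target and scramble bind equally, you probably have real but nonspecific binding.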